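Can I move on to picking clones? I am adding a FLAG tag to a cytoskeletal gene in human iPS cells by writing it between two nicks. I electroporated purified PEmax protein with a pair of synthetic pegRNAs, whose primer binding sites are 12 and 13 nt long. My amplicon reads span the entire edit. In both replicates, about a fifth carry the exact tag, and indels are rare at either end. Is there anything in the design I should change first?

Go ahead and pick clones with the design you have.

Binding sites that short would concern me if you were using LINE-1 ORF2p on a template with a poly(A) tail. ORF2p is drawn to the tail and can extend a poorly paired primer, which seems to explain why it leaves extra template sequence at the first-strand junction. Lengthening the sites to around 30 nt can help there.

PEmax, however, uses an engineered M-MLV reverse transcriptase on ordinary pegRNAs, so that mechanism does not apply. Sites of 12 and 13 nt are normal for it, and making them much longer could cost you editing.

Read your data in the standard way. Divide exact-tag reads by all reads that pass quality filters, and report indels over the same total. Your reads already cover both ends of the edit. Remember that a fifth of alleles does not necessarily mean a fifth of cells. Pick a few dozen colonies, sequence across the site, establish whether one or both alleles are tagged, and confirm the protein by western blot.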